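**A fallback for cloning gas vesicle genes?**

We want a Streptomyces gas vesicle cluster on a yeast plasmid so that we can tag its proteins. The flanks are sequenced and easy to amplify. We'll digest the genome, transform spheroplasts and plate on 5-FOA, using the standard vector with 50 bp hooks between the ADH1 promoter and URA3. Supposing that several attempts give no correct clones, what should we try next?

**Best answer**

Notice that one small stretch of your vector has two jobs: finding the target and keeping a selection gene working. Whenever jobs share a site, the limits of one are imposed on the other, and it can seem that you must sacrifice one of them.

In your vector, URA3 expression allows only about 130 bp for the hooks, and their shortness would probably be behind the failure. You might be tempted to lengthen them and abandon 5-FOA, but then you would mostly pick empty vector, reclosed by end joining.

Give the two jobs separate places. Build this arrangement in a backbone cleared of its old cassette:

left arm – promoter – cut site – URA3 – right arm

Make each arm about 1 kb, oriented as in the genome and lying within the digested fragment. Use a short linker containing a site found nowhere else, such as PmeI, and linearize there. Reclosed vector still kills its host on 5-FOA, while capture removes the whole cassette. Select for the backbone marker on 1 mg/ml 5-FOA.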